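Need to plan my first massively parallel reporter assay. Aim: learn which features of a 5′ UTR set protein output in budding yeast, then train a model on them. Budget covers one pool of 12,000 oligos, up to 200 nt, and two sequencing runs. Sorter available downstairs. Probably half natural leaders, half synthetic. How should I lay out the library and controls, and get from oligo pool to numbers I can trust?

I'd use FACS-seq with single-copy, integrated GFP and a constitutive mCherry reference. Allocate 5,500 natural leaders, 5,500 synthetic ones and 1,000 controls, including upstream AUG, hairpin and start context series. Split the synthetics between random sequences and mutated natural leaders. Primer handles leave about 160 nt. In any unstructured length series, fix the cap end and exclude UCC and ACCAC, potentially repressive motifs whose accumulation your model could mistake for a length effect.

Amplify for roughly 12 cycles, clone scarlessly behind a promoter with a well-defined start site, and aim for 100 integrants per design. Sort two independent libraries into six GFP/mCherry bins, collecting 500 cells per design.

Use the first run for library quality and a pilot sort, and the second for bins plus RNA/DNA ratios. Keep perfect sequence matches, weight reads by each bin's share of cells, and validate 20 clones individually. When training, hold out whole sequence families so relatives don't inflate accuracy.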